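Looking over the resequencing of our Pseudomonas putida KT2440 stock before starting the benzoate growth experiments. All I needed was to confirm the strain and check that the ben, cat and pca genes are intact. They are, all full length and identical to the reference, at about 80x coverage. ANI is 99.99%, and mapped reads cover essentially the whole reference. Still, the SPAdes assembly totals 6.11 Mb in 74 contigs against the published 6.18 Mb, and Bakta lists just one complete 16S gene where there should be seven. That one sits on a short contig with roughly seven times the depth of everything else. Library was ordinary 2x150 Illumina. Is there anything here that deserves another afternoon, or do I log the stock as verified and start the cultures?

Log the stock as verified and start the cultures. Both oddities are what you'd expect from a short read assembly of KT2440.

The seven rRNA operons are nearly identical and each is over 5 kb, far longer than your library fragments, so SPAdes collapses them into one. A single 16S gene at seven times the usual depth is just what seven copies should produce.

The same effect explains the 70 kb shortfall. Six collapsed operons account for roughly half, and other repeats, such as insertion sequences, can readily account for the rest. Your reads cover essentially the whole reference, which is better evidence that the sequence is present than assembly length is.

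For the record, note the 99.99% ANI, 80x coverage, reference accession and intact ben, cat and pca genes, with a line saying that the rRNA repeats collapsed in assembly. Link the reads to that freezer lot and streak your cultures from it.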